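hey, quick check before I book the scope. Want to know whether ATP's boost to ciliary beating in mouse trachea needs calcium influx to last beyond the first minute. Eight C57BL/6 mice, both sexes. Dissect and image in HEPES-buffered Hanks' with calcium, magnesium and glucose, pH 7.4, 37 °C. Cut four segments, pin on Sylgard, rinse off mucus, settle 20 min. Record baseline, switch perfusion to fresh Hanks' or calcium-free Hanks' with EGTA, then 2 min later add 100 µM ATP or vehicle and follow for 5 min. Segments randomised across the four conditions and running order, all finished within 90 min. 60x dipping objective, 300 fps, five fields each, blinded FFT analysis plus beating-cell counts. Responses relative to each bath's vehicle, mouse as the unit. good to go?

The main thing to weigh is whether removing calcium does more than block influx. Airway epithelium needs extracellular calcium to maintain its junctions, and prolonged EGTA exposure can loosen the sheet and shed cells. Your exposure totals only about seven minutes, though, in intact tissue pinned in place. The calcium-free vehicle segments show what that exposure does alone, and the beating-cell counts would reveal a loss of active cells that frequency measurements might otherwise hide.

EGTA could also drain intracellular stores, making a failure of release look like a need for influx. A two-minute lead-in keeps that risk modest, and the first minute of the response gives you a built-in check. A preserved early rise followed by a faster return to baseline would support a requirement for calcium entry, whether it acts directly or by refilling stores. If the early rise also disappeared, the result would be less specific, but you would see that in the recordings.

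Switching perfusion can stimulate cilia mechanically, but both baths get a switch and both have a vehicle comparison. Removing calcium slightly changes the forms of ATP in solution, though magnesium remains to bind much of it and 100 µM should strongly activate the P2Y receptors either way. Continued perfusion should also limit ATP breakdown at the surface. HEPES-buffered Hanks' with glucose is reasonable for a preparation finished within 90 minutes, and randomised order spreads any rundown across conditions. Finally, mouse tracheal cilia beat at roughly 10 to 30 Hz when warm, so 300 fps is ample, and rinsing off mucus reduces the chance that its load masks a response.

I would go ahead as planned and book the scope. I am fairly confident that none of these risks warrants a change, because the brief exposure limits the likely damage and your controls would expose what remains. The design should tell you whether the ATP response needs extracellular calcium to persist beyond the first minute.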